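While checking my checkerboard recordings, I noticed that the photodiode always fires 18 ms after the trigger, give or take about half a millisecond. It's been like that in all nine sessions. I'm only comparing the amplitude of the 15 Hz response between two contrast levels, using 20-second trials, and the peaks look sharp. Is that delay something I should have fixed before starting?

No, your nine sessions are fine. A constant delay shifts the phase of the 15 Hz response without changing its amplitude, and it applies equally to both contrasts. An 18 ms lag is ordinary for a display, at about one frame if you're running at 60 Hz. The half millisecond of jitter amounts to less than 3 degrees of phase, which has a negligible effect on the average.

If you later want phase or latency, just move the event markers 18 ms later in the analysis. For now, note the delay in your methods and keep recording with the same setup.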